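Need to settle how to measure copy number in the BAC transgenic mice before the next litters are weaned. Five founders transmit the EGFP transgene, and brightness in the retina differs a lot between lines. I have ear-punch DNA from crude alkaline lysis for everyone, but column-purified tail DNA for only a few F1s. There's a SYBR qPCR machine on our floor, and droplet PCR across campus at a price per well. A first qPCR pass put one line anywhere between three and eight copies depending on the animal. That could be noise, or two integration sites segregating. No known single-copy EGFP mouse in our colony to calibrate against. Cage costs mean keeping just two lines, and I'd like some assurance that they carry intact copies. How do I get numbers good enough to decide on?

I'd pay for droplet PCR, because it needs no single-copy calibrator. The three-to-eight spread could easily come from SYBR on crude lysates, where one cycle of error means twofold.

Duplex an EGFP probe assay with an autosomal reference such as Tfrc, counting the reference as two copies. Use about 20 to 50 ng of purified DNA per well, digested with an enzyme that cuts between copies but outside both amplicons, since linked copies otherwise undercount. Run three or four hemizygous F1s per line, eight or so from the variable line, and a wild type. Avoid founders, which may be mosaic. Start with the tail DNA, and clean up lysates or take fresh punches for the rest.

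Retest the extreme animals first. If they converge, it was noise. Reproducible clusters suggest two sites, especially with transmission near 75% from an F1 crossed to wild type. To economise, calibrate one mouse per line by droplets and use those as SYBR standards with purified DNA.

For intactness, assay both vector-insert junctions, if the injected DNA retained them. Counts matching EGFP support full-length copies, though they don't prove it. Long-read sequencing of the finalists is the stronger check.

Keep the two lines with the correct retinal pattern, stable single-site inheritance and both ends present. Brightness also depends on integration site, so don't simply take the highest counts.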